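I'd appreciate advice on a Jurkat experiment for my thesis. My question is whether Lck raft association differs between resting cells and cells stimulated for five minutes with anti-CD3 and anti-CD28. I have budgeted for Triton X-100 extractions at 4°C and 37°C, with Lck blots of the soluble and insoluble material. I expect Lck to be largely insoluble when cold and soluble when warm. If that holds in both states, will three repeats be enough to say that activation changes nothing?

Repeats won't help if the difference lies between your two temperatures, so budget for a third. In Lotmaria passim, the LpBBS2 mutation leaves acylated reporters looking normal at 4°C and 37°C but shifts them from pellet to supernatant at 20°C, probably by weakening their raft association. Your design would overlook a change of that kind, should activation cause one.

Split resting and stimulated cells among 4°C, 20°C and 37°C. Extract for 10 minutes at 10⁷ cells/mL in 150 µL of 1% Triton X-100 in PBS, with the buffer already at temperature. Pellet at 1,000 × g for 5 minutes and resuspend in an equal volume. Spin the supernatant at 17,000 × g for 10 minutes without changing its temperature, then load equal volumes. Use cytosolic GFP to verify lysis in both states.

Let the first run tell you whether 20°C suits Lck. Reduce it if Lck is soluble in both states, and increase it if Lck has yet to dissolve in either. Then spend your three biological repeats at the chosen temperature, and base your statement about detergent resistance on those pellet-to-soluble ratios.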